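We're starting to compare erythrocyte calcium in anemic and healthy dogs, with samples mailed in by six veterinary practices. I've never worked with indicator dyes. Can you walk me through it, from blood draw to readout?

I'd use Fluo-4 AM with flow cytometry. The dye enters cells, is trapped by their enzymes and brightens when it binds calcium, giving a relative measure.

Have practices draw 2 mL into lithium heparin before any transfusion and ship it overnight, chilled but never frozen. Transit alters calcium, so request a healthy dog's sample in each box, plus draw times, breeds, medications and reticulocyte counts. First compare a few local samples fresh and after 24 and 48 hours to set your cutoff. Include chilled citrate-phosphate-dextrose-adenine (CPDA) tubes, filled to the mark, since their added fuel can keep human red cell calcium steadier if a parcel warms up. That may not hold in every lab or in dogs, so let your pilot decide which tube all six practices use.

On arrival, note hemolysis and wash three times (500 g, five minutes) in HEPES-buffered Tyrode's containing glucose and 1.8 mM calcium, discarding the white cell layer. Dissolve the dye to 1 mM in dry DMSO and freeze single-use aliquots. Incubate cells at 0.2% hematocrit with 5 µM dye for an hour at 37 °C in darkness, wash, and rest them for 15 minutes.

Collect 30,000 single cells in the FITC channel at fixed settings. Include unstained cells for background and cells given 2 µM ionomycin, which should brighten strongly if loading worked. Compare background-subtracted medians, one per dog.

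Watch for agglutination in immune-mediated anemia, since clumps read as bright cells. Young or hemoglobin-poor cells can also look brighter, so interpret results alongside the blood count.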